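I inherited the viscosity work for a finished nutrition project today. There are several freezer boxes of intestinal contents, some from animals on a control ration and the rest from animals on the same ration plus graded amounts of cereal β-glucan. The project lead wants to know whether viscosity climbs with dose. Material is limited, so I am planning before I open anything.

My instinct is to protect the samples by keeping everything cold. But these have been frozen, which probably clumps β-glucan in a way that mild thawing will not undo. I could get a flat dose response even if the real effect were huge.

I therefore need two portions of each supernatant, taken after thawing, mixing and spinning for 10 minutes at 12,000 × g. I will cap one tightly, give it 10 minutes at 80°C, then mix and cool it. Its partner gets no heat. I will run both at 20°C and 129 s⁻¹ and report them side by side.

Could I save effort by skipping the heat for the zero dose? No, because heat raises that baseline around twofold. Each dose effect must be its heated reading minus the heated zero-dose reading.

I can only claim recoverable thickening, since agreement with the living gut is unverified. If more animals become available, I will measure some contents fresh, freeze the remainder and calculate stored-to-fresh ratios.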